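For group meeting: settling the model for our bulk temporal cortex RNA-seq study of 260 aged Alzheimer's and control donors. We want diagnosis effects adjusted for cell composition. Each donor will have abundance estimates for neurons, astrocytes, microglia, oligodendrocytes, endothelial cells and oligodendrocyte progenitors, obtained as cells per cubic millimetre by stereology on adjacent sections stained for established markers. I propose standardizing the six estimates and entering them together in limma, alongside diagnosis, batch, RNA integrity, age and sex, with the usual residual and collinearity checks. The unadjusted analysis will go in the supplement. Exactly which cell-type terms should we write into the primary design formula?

Do I need to drop one cell type as a reference? That would be necessary if the six values were proportions summing to one. They would then be collinear with the intercept. But these are cells per cubic millimetre, each counted separately. Their total can vary between donors. Standardizing them creates no fixed sum either. Dropping one would discard real information, and a log ratio transform is not required.

Could biological correlation still destabilize the fit? Neuron loss and gliosis will probably track each other and diagnosis. That may widen the standard errors. But 260 donors should comfortably support six density terms and the other covariates. Your planned collinearity checks should expose any severe overlap.

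Is the adjustment circular? That would worry me if abundance came from the same expression matrix. Here it comes from stereology on adjacent sections. Sampling and staining error may leave some residual confounding. I see nothing in that to justify omitting a particular type.

What about atrophy? Tissue shrinkage can raise densities without adding cells, while bulk expression reflects relative RNA contributions. Does that break the model? I don't expect it to. With all six terms, the fit can approximately separate a shared density shift from changes in the mixture. The residual checks should reveal marked curvature.

Am I adjusting away part of the disease? Yes, in the sense that cell loss is part of Alzheimer's. But you explicitly want diagnosis effects at comparable measured composition. The supplement will show the unadjusted association.

I am confident the proposal is sound, so enter all six standardized densities. Write the design as ~ diagnosis + batch + RIN + age + sex + z_neurons + z_astrocytes + z_microglia + z_oligodendrocytes + z_endothelial + z_OPC.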